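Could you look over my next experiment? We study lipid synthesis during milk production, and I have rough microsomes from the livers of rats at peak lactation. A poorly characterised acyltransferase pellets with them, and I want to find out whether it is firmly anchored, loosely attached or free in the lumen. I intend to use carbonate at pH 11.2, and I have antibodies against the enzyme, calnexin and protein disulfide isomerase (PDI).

Carbonate extraction is the standard test, and its weakness appears in casein-filled mammary organelles, where unextracted contents can float with the membranes. Your microsomes are from liver, which makes no casein even during lactation, so go ahead.

Give them 30 minutes on ice in 100 mM carbonate, centrifuge at 110,000 g for an hour, and blot equal shares of pellet and supernatant. PDI should be released and calnexin retained. If the enzyme stays, confirm that it floats before calling it firmly anchored. If it leaves, it could be peripheral or luminal.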